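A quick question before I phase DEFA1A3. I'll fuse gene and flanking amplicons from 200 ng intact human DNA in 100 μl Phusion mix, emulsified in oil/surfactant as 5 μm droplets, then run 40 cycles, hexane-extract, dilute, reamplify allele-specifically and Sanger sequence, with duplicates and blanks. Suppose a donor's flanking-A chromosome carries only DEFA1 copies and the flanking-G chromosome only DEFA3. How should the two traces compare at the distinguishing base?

The phase depends on the two homologues staying in separate droplets, so I would check occupancy first. Your 200 ng contains roughly 60,000 haploid genomes. A 5 μm droplet holds about 65 fL, so 100 μl gives about 1.5 billion droplets, or one flanking locus per 25,000 droplets. Even allowing for several separate DEFA1A3 fragments per genome, the chance that a flank shares its droplet with a gene copy from the other homologue is around one in ten thousand. Sanger sequencing needs roughly 10–20% of the wrong base to show a convincing second peak. Droplet volumes would have to rise about a thousandfold, to diameters around 50 μm, for this to matter. That would take a poor emulsion or extensive coalescence, so check that it remains intact after cycling.

The small droplets also limit yield. Assuming outer primers near 1 μM, each holds roughly 40,000 molecules of each, so amplification will plateau well before cycle 40. Still, even a few hundred fusions in each of tens of thousands of productive droplets gives millions of molecules, ample for reamplification. Leftover unfused amplicons could join after extraction, but they are then very dilute, while existing fusions amplify from the first cycle. They should contribute little.

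You should see different, essentially single peaks at the distinguishing base: the DEFA1 base in the flanking-A trace and the DEFA3 base in the flanking-G trace. Provided the allele-specific primers discriminate well, any opposite peak should be near baseline. Copies nearest the flank will be favoured because they more often remain on the same DNA fragment, but that cannot change this donor's result, since all copies on each chromosome are alike.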